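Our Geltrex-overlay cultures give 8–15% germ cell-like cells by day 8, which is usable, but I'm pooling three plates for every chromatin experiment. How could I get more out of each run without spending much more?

I'd add a little BMP4, check overlay timing and reduce the chromatin input.

1. Try 10 ng/mL BMP4 with a 2% overlay, using Advanced RPMI/B27 with SCF, LIF and EGF added later. This can raise yield by day 5, and the shorter run helps offset the cytokine cost.
2. If your first overlay goes on much later than 2 hours after seeding, try it at 2 hours, keeping Y-27632 until 24 hours. Delay favours epiblast-like or amniotic cysts.
3. Pilot these beside your current method at half, usual and double seeding density, harvesting on days 5 and 8. Compare germ cell-like cells recovered per well, since percentages can mislead.
4. If you're doing ChIP, switch to CUT&RUN or CUT&Tag, which need roughly 10,000 to 50,000 cells per histone mark. This is the better route if your induction must stay free of added BMP4.

Check your strainer too, as undigested cysts can hold much of your yield.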